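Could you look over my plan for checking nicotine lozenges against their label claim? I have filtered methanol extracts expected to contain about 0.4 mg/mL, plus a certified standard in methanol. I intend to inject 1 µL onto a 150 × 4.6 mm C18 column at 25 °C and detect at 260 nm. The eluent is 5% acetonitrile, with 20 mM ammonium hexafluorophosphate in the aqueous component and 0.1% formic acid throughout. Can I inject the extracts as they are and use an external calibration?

Yes, you can. Tiny methanol injections become a concern when nicotine is retained by a dilute chaotropic counterion. At around 5 mM hexafluorophosphate, even 1 µL can produce distorted peaks that vary between runs. Your eluent has 20 mM, where that volume of methanol is tolerated, so you have no reason to exchange the solvent or shrink the injection. Run an ordinary assay.

1. Equilibrate the column until the baseline and the standard's retention time are steady.

2. Prepare at least five standards in methanol that bracket the expected level, for example from 0.1 to 0.8 mg/mL. Use 1 µL for every standard and sample.

3. Inject a methanol blank and, if available, a placebo extract, to confirm that flavours and sweeteners do not elute with nicotine.

4. Perform your normal suitability test with about six injections of the top standard. Overlay them and apply your laboratory's limits for area precision, tailing and plate count. Calculate k = (tR − t0)/t0, where tR is the retention time and t0 is the void time. Expect roughly 6, although C18 brands differ.

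5. Run the standards, fit area against concentration and inspect the residuals for curvature.

6. Run the extracts, with a check standard after every ten or so and at the end. Include a lozenge sample spiked before extraction to assess recovery, and extract one residue again to confirm that little was left behind.

7. Calculate each concentration as (area − intercept)/slope. Multiply by the extract volume and any dilution factor, then divide by the number of lozenges extracted. Report this as milligrams per lozenge and as a percentage of the label claim.

If you want faster runs, raise the acetonitrile or temperature slightly before calibrating, and leave the salt where it is. Otherwise, your conditions can go ahead as written.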